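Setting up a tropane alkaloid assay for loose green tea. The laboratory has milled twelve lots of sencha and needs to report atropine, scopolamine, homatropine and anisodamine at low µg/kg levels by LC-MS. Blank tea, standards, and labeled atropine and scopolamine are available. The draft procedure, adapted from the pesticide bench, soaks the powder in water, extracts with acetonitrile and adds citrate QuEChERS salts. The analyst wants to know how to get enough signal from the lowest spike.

Leave out the water soak and extract the dry powder with acetonitrile alone. Adding water markedly lowers the signal from spiked tropane alkaloids in tea.

The probable reason is their charge. A base's uncharged fraction is 1/(1 + 10^(pKa − pH)). Citrate holds the pH near 5 to 5.5, where atropine (pKa about 9.8) and scopolamine (about 7.6) are over 99% protonated. They can therefore remain in the aqueous layer, which goes to waste. Water may also draw out compounds that suppress ionization.

1. Weigh 2.5 g of powder and add the labeled standards.
2. Add 20 mL of acetonitrile, vortex for one minute, and shake for 30 minutes. Anisodamine may gain nothing from shaking, but the other three benefit.
3. Add about 1.6 g of magnesium sulfate, sodium chloride, trisodium citrate and disodium citrate, mixed 4:1:1:0.5.
4. Vortex for one minute, then centrifuge for five minutes at about 3,600 × g.
5. Mix 6 mL of extract with 150 mg of primary secondary amine sorbent and 900 mg of magnesium sulfate, and centrifuge again.
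6. Dry 5 mL under nitrogen at 40 °C, take it up in 250 µL of methanol, and filter for injection.

Restore the soak only if your own comparison favors it. With the acetonitrile volume fixed, run both versions on blank tea spiked before extraction (A) and after extraction (B), alongside an equivalent solvent standard (C). Using raw areas, A/B gives absolute recovery, and B/C below one shows suppression. Corrected recoveries can look nearly perfect because the labeled standards are lost along with the analytes.

Support for omitting water is limited and comes from spiked tea. Alkaloids inside weed fragments may be harder to release, so also check naturally contaminated or reference material against an acidified aqueous methanol extraction.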